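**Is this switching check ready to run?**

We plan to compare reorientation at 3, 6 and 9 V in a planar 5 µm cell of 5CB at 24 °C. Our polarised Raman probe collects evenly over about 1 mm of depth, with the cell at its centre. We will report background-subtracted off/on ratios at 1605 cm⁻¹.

**Best answer**

Your voltage changes the medium that carries your signal, and interventions that touch a readout can fake a result. Certain mutant worms, for unknown reasons, lose a meiosis marker while still entering meiosis.

In confocal Raman work, switching changes the refractive index and moves a tiny focal volume, so raw ratios at different depths need normalising to a polarisation-insensitive band. That problem requires collection to be sensitive to micrometre shifts of focus.

Your collection zone is about two hundred times thicker than the cell, so the whole layer stays evenly sampled in both states. Go ahead. Polarise along the alignment direction, keep power and exposure fixed, and report the ratios as whole-layer responses.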